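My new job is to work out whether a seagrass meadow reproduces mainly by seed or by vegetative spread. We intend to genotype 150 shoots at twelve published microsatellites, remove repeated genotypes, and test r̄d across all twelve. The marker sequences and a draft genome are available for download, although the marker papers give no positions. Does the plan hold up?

I should map the twelve markers before running that test, because it assumes unlinked loci. Separately named microsatellites are known to overlap in a fungal panel. For seagrass that is only a risk, but any such pair would probably raise r̄d toward false clonality, by an unknown amount.

I'll search the sequences against the draft with blastn and group any that are nested, overlapping or close together, remembering that separate contigs may still be linked. If there are no groups, I'll proceed with twelve.

Otherwise, my first attempt will be to keep one marker per group. I must then redefine the multilocus genotypes and clone-correct afresh, since fewer markers may distinguish fewer plants. I'll test r̄d with 999 permutations and repeat with the alternative members. If the conclusion changes, I'll drop equally many unrelated markers from the full panel to help judge whether I've simply lost power.

Where the full and pruned panels agree, I'll call the conclusion robust to pruning. Where they differ, I'll use the pruned result and say whether lost power could explain it.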